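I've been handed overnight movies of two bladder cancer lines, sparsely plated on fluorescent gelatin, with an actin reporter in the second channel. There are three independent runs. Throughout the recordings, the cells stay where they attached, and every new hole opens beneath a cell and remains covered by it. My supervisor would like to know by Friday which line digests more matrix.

I'll outline each cell in the final frame and measure the degraded area beneath it, using one threshold for both lines. Would that miss anything? It would if protease shed on vesicles were opening holes elsewhere. Then I'd count those separately per cell-free area and check whether movement explained them. But these movies show every hole forming and staying under a stationary cell, so the ordinary measurement covers it all. I'll report the percentage of degrading cells and area per degrading cell, then compare the lines across the three runs.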